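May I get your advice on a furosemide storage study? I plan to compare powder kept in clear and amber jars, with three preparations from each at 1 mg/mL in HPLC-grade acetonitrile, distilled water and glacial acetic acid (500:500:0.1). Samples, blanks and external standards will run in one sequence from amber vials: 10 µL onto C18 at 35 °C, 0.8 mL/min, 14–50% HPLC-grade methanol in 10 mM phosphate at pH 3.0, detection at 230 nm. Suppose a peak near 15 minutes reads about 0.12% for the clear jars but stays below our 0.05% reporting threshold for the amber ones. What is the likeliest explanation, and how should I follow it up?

A peak at 0.12% corresponds to about 1.2 µg/mL, so it is reasonable to ask whether the reagents could supply it. Acetic acid absorbs weakly at 230 nm, but yours is only about 0.01% and should elute near the solvent front. Contaminants in the water or buffer can produce later gradient peaks, but those would also appear in the blanks and amber-jar preparations. To explain your result, they would have to add more than 0.07 percentage points selectively to the clear-jar samples, which is implausible with a shared diluent and sequence.

Furosemide can also degrade after dissolution, through light exposure or acid hydrolysis. Your amber vials limit the former, and both groups share the same mildly acidic solvent. This would mislead you only if the clear-jar solutions were appreciably older or more exposed, so interleaving the preparations and injections takes care of it.

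The likeliest explanation is light-induced degradation of the powder in the clear jars, with amber glass providing protection. A good candidate is saluamine (4-chloro-5-sulfamoylanthranilic acid), formed by loss of the furfuryl group, although retention time alone cannot identify it. I would spike a sample with the authentic compound, compare UV spectra and, if needed, confirm by LC-MS using a volatile buffer in place of phosphate. Quantify it against its own standard, since its response may differ from furosemide's. Then expose thin layers of the same lot in clear, amber and foil-wrapped clear jars at matched temperature, sampling at the start and at intervals. Mix each portion before weighing, because light mainly affects the surface. The peak should grow with exposure in the clear jars and stay low in the protected ones. Meanwhile, store the powder away from light and report the amber result as below 0.05%, which does not necessarily mean absent.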